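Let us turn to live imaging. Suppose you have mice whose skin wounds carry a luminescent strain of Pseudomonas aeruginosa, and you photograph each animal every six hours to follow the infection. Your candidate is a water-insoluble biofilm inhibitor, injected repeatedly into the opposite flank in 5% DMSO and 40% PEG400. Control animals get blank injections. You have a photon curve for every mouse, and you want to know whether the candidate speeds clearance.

A treated curve can only separate from its control to the extent that the control still has an infection. Now, 40% PEG400 stops this organism in culture, and the mixture can reduce organ counts and inflammation from a remote injection site. Your blank may be a therapy. Subtracting its curve cannot show what the candidate would have done against the full disease, however many pictures you take.

So pick the carrier for inactivity before you worry about solubility. Try dry compound in 10–20% w/v aqueous sulfobutylether-β-cyclodextrin, at a concentration equal to mg/kg divided by mL/kg. Check pH and tonicity, sterile-filter, and verify content and stability. Look for slowed growth with each ingredient and the whole carrier, holding nutrients constant.

Then comes the decisive check. Image infected mice given carrier or equal-volume saline on your actual schedule, and confirm with colony counts. You need this because the animal evidence is narrow and no substitute is guaranteed inert. Accept the carrier only if the gap is small against your expected effect, and carry both controls forward.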